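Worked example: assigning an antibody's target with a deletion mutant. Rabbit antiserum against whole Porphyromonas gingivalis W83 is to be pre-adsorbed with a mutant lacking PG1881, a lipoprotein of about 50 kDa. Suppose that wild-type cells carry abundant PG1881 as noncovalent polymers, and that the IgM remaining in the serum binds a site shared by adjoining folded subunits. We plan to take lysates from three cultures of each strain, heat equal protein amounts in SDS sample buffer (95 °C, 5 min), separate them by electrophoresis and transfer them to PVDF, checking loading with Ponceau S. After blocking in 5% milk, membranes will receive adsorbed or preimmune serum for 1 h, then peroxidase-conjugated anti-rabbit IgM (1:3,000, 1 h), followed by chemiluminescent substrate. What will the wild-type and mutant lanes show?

Western blotting works best for antibodies that recognise a stretch of sequence within one unfolded chain. Your IgM needs two folded subunits touching each other. Heating to 95 °C in SDS should both separate the noncovalent polymers and unfold their subunits, so PG1881 will reach the membrane without the binding site.

Could enough survive or re-form? Some pilus-like polymers resist SDS at lower temperatures, but near-boiling treatment usually dissociates them. Individual chains can partly refold on PVDF, but rebuilding a correct interface between immobilised subunits is unlikely, and IgM avidity cannot compensate for absent sites.

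I expect no specific band in either wild-type or mutant lanes, at 50 kDa or higher, despite good Ponceau staining. They should resemble the preimmune blots, with any faint background shared by both strains. That would not rule out PG1881 as the target.

Use a dot blot of unheated, detergent-free material or a whole-cell ELISA, where the wild type should be positive and the mutant near background. Include a wild-type aliquot boiled in SDS to show loss of the site, and a complemented mutant to confirm the assignment. Unheated samples on a gel may also reveal a high-mass ladder or smear.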